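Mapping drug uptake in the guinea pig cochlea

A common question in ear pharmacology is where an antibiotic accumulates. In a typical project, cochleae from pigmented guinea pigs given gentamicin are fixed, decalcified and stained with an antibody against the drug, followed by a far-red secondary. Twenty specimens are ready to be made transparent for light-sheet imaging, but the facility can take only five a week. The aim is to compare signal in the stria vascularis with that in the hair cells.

Clear each week's specimens separately, and image them within a week of their entering dibenzyl ether. Alternatively, clear the whole set directly in ethyl cinnamate after ethanol dehydration, and store it dark at room temperature. With either route, avoid rocking, which can tear the organ of Corti.

Putting all twenty into dibenzyl ether at once seems reasonable because many dyes last well in it. In mouse cochleae, however, storage past one to two weeks produces nonspecific strial fluorescence at 647 nm and above all at 790 nm. This can exceed the true label and would here be read as drug accumulation. Because it is local, a background reading from adjoining tissue will not correct it.

Ethyl cinnamate preserves signal and background for several weeks but leaves more strial pigment, so first confirm that the drug remains detectable there.

These time limits rest on qualitative evidence from pigmented mice and are not established for guinea pigs. Carry controls without primary antibody through the same schedule, and plot each region's intensity against storage time for each channel. Finish imaging before the age at which strial control signal rises.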